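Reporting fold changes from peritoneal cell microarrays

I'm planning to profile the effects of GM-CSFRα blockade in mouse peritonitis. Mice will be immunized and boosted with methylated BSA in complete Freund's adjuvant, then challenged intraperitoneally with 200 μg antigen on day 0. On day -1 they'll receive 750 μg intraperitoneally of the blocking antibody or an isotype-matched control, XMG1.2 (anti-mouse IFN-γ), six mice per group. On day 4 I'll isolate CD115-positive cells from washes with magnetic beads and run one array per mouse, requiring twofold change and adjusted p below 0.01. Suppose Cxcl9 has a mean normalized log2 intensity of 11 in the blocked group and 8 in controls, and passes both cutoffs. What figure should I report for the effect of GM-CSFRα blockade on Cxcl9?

The arithmetic is a difference of 3 log2 units, or eightfold higher in the blocked group. If that turned out to be the wrong answer despite clean arrays and convincing statistics, I would look back to the baseline, because none of those checks tells you whether the control antibody is inert.

One possibility is that 750 μg of IgG alters macrophage expression through Fc receptors. However, both groups receive the same dose of the same isotype, so such effects should largely cancel, and monomeric IgG is unlikely to produce an eightfold difference that way.

The antibody's specificity matters far more. XMG1.2 neutralizes mouse IFN-γ, and 750 μg is a substantial blocking dose that should last through day 4. Rechallenging mice primed with complete Freund's adjuvant elicits IFN-γ from antigen-specific T cells, and Cxcl9 is among the most IFN-γ-dependent genes in monocytes and macrophages. Your controls will therefore very likely have suppressed Cxcl9, easily by enough to explain the whole gap. GM-CSFRα blockade could leave Cxcl9 unchanged, or even lower it, and still appear to raise it. The same problem extends to other IFN-γ-responsive genes, such as Cxcl10, the Gbp family and MHC II genes, and potentially to the mix of CD115-positive cells recovered.

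You should not report any figure for the effect of GM-CSFRα blockade from this design. The result could only be described as eightfold higher Cxcl9 with anti-GM-CSFRα than with anti-IFN-γ, most likely because IFN-γ was neutralized in the comparator. Since you are still planning, replace XMG1.2 with an isotype-matched antibody that has no target in the mouse, at the same dose and schedule, and ideally add a saline arm. Calculate the fold change against that irrelevant antibody, because reanalysis cannot recover the missing baseline.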